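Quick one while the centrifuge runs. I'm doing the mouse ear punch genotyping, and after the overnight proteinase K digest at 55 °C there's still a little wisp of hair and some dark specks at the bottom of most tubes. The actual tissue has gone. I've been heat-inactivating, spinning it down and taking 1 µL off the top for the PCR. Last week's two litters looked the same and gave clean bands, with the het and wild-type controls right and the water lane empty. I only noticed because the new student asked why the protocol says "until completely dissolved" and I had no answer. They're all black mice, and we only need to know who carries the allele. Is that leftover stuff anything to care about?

No, that's normal, and you can carry on exactly as you are. The wisp is hair, whose heavily cross-linked keratin survives an ordinary proteinase K digest, and the specks are almost certainly melanin and hair fragments, as you'd expect from black mice. The DNA you need came out of the tissue that has disappeared, and last week's clean bands and correct controls show that the prep is good enough.

You can tell the student that "until completely dissolved" means until no piece of soft tissue is left. It's worth adding "hair and pigment will remain" to the protocol for the next person.

Melanin can inhibit PCR if you carry much over, so spinning and taking 1 µL off the top is the right habit. If a pellet gets disturbed, just spin it again. Should the odd sample ever give no band, rerun it at 1:10 in water, which usually helps more than adding extra lysate.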